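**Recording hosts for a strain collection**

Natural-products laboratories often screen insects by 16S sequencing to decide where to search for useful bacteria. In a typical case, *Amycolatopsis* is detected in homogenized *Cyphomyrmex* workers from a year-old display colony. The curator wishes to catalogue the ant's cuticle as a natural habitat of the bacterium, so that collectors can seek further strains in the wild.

Enter the natural habitat as unknown. Captive fungus-farming ants can acquire Actinobacteria that wild conspecifics lack, and stable carriage in *Acromyrmex* guarantees nothing for other genera. Homogenates, even of wild ants, also mix gut bacteria with surface ones. Preserve young workers and foragers at several nests, then sequence dissected propleural plates and guts separately, alongside blanks. Accept the habitat if field cuticles are consistently positive. If well-sampled field cuticles are negative while captive cuticles are positive, record probable laboratory acquisition. Its frequency is unknown, so test it by sampling colonies before and after rearing.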